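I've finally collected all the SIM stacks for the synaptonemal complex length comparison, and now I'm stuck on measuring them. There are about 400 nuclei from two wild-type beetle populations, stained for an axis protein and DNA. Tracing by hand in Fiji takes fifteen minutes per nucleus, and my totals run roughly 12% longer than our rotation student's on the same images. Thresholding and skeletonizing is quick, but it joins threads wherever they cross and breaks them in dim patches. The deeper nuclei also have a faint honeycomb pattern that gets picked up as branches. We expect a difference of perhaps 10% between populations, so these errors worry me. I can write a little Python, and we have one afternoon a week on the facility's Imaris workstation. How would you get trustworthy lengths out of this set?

I would use semiautomated 3D tracing on a blinded, random subset. Beetles are your replicates, so five to ten nuclei from each, matched for pachytene stage, will probably tell you nearly as much as all 400.

First address the honeycomb, a SIM reconstruction artifact usually caused by weak signal or spherical aberration at depth. Check the raw data with SIMcheck and reconstruct with stronger Wiener filtering. If it persists, apply one depth or quality cutoff to both populations.

Next, overlay your traces and the student's on five nuclei. A consistent 12% gap usually reflects different rules for endpoints, gaps or point spacing, or measuring in 2D versus 3D. Agree on rules, check voxel sizes and smooth all paths identically. Constant proportional bias cancels in the comparison, provided you never assign one population to each person.

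Then use Fiji's SNT plugin, which finds the path between your clicks while you resolve crossings and dim patches. Check that the thread count matches the expected bivalent number. Imaris AutoPath works similarly, but I would save that afternoon for tangled nuclei and use Python to shuffle filenames and total the lengths.

Have both tracers repeat 20 nuclei, aiming for agreement within about 3%, and compare beetle means with a confidence interval. If it is too wide, additional beetles will help most.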